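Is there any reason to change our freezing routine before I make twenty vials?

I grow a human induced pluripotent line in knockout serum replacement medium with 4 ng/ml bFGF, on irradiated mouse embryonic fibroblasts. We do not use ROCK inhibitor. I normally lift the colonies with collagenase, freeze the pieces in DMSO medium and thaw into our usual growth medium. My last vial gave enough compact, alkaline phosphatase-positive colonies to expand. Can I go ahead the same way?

Keep the colonies in clumps as you harvest, with as little pipetting as you can manage. Isolated human pluripotent cells generally survive poorly without ROCK inhibitor, so your routine is appropriate.

There is a setting in which that routine can cost colonies. When cells are adapted to inactivated human mesenchymal feeders without added bFGF, limited evidence favors freezing Accutase single cells over collagenase clumps, and adding bFGF suppresses their recovery. Your feeders are mouse fibroblasts, so that exception gives you no reason to change. On mouse feeders, bFGF is needed to prevent differentiation.

Choose healthy, undifferentiated wells and lift them with collagenase. Wash the pieces gently, resuspend them in your DMSO freezing medium and cool them as you normally do. Recover them on fresh mouse feeders with the usual 4 ng/ml bFGF from the first day.

Thaw one vial from the new batch while you still have the live culture. Confirm that it gives enough undifferentiated colonies, and run the pluripotency marker and karyotype checks you would run for any bank.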